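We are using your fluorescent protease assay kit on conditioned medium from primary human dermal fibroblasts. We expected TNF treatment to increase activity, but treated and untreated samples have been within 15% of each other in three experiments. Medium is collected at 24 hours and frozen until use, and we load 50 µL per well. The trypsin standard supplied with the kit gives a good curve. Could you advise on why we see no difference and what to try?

The likeliest explanation is that the assay is missing the proteases TNF induces. In dermal fibroblasts these are mainly MMP-1 and MMP-3, which are secreted as inactive proenzymes alongside TIMP inhibitors. Your trypsin curve shows that the reagents work, but general substrates such as casein detect MMPs relatively poorly.

First, compare your samples with medium incubated without cells. If they read alike, you are measuring background. Then pretreat aliquots with 1 mM APMA (a toxic mercurial) at 37 °C, trying both 3 hours and overnight, since MMP-3 activates slowly. Assay at pH 7.5 with 5 to 10 mM calcium and no EDTA. A difference appearing after activation points to latent MMPs.

The medium may also be masking activity, as serum inhibits proteases and phenol red can reduce fluorescence. Spike trypsin into a sample and compare it with buffer. If recovery is poor, wash the cells and collect in medium free of both. If the signal is simply low, concentrate tenfold with a 10 kDa filter and read over several hours, normalising to cell number. A single freeze is usually harmless.

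If there is still no difference, confirm that your TNF is working with an IL-6 or IL-8 ELISA. Provided the cells respond, an MMP-1 or MMP-3 ELISA, or an MMP peptide substrate after activation, will suit this experiment better.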